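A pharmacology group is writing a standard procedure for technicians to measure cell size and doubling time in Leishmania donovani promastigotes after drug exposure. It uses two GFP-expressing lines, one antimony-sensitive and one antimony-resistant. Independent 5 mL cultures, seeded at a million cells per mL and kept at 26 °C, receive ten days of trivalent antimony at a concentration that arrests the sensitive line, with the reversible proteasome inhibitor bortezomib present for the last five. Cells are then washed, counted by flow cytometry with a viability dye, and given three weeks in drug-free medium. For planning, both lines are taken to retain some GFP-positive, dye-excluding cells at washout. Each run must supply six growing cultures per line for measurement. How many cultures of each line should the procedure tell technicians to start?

I need six growing cultures, so the number to start depends on the probability that a treated culture regrows. Six plus a couple of spares would do if survival at washout guaranteed recovery, but what does the cytometer actually establish? Dye exclusion means that a membrane is intact, and GFP means that folded protein remains inside it. GFP is long-lived, and proteasome inhibition could prolong its persistence. A dormant cell and one that will never divide again can give me the same signal.

Could numbers rescue the assumption? Each flask starts with five million cells and needs only a few competent survivors, but I have no estimate of their frequency. Time worries me less. Assuming a twelve-hour doubling, one cell becomes five million in about eleven days, so three weeks allows a fair lag. Washing should deal with drug carryover, and bortezomib binds reversibly. However, releasing the proteasome does not necessarily undo five days of accumulated damage in cells already stressed by antimony.

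Can I at least count on the resistant line? Its resistance is to antimony, which promises nothing about bortezomib. It may be dividing or already crowded when the inhibitor arrives, while arrest could either protect the sensitive line or leave it more dependent on protein turnover. I cannot safely rank them. Nor can I just double the flasks, because if this exposure abolishes regrowth, every extra flask fails too.

I am confident that these facts do not support a fixed number, though I am not predicting failure. I would leave that number unset until a pilot has taken twelve cultures per line through the full exposure and recovery, scoring success as a sustained rise in cell counts. Each line's starting number should then come from the lower confidence bound on its recovery rate. Twelve recoveries out of twelve would support starting about ten, whereas none would mean revising the exposure before issuing the procedure.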